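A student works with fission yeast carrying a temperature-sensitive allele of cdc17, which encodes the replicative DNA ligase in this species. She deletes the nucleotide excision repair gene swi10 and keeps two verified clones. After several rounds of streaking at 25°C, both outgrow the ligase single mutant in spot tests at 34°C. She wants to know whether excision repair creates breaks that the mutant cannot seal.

The telling detail is that a ligase mutant, which is likely to be both sickly and mutagenic, was propagated for many generations before testing.

**Question 1. Why are two matching clones not enough?**

Faulty ligation can generate mutations, and slow growth gives an advantage to any that relieve the defect, possibly even at 25°C. If the ligase is unstable, simply regaining it would do. Each clone experienced this pressure, so both may have recovered the enzyme. How often this happens is unknown, and she must check her own strains.

**Question 2. Which experiment comes first, and how is it read?**

She should culture wild type, the single mutant and the very clones she spotted at 25°C, warm them until the single mutant's ligase is depleted, and immunoblot with a loading control. A pilot time course at 34°C will set the interval. A clone with clearly more ligase than the single mutant cannot show how cells manage without enough of it. She should record rescue accompanied by restored ligase and make no pathway claim. An unchanged band leaves open suppressors that improve activity or bypass the defect. If the mutant enzyme is stable but inactive, she must rely on genetics.

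**Question 3. What would justify blaming excision repair?**

Swi10 also functions in recombination, so she should delete a more dedicated gene, such as rad13, the counterpart of budding yeast RAD2. Unaltered growth would argue against the pathway. She should dissect fresh tetrads, including any important combinations that unexpectedly seemed neutral, and blot rare survivors. A ligase degron can test the interaction separately.

Because losing Swi10 could itself change ligase abundance, she should also backcross, reintroduce swi10 and sequence cdc17 before asserting a suppressor. Her hypothesis earns support when ligase remains scarce, other pathway deletions agree, and the rescue segregates with the deletion and is reversed by the returned gene.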